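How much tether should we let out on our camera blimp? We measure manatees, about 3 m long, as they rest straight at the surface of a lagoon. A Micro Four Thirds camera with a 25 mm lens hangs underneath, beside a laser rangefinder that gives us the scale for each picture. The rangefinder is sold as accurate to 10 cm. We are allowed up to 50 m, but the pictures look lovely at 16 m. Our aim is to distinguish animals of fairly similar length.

Let out enough to put the camera at about 45 m. Your scale is proportional to the measured range, just as on a drone, so each percent of range error becomes a percent of length error. A swinging rig and faulty returns from water can make the effective error several times the advertised figure. If it is 0.35 m, it costs you 2.2% at 16 m but only 0.8% at 45 m, where a manatee still spans hundreds of pixels. You could then expect lengths two to three times as precise, with much the same mean.

That error estimate is borrowed from thin evidence on drones, so measure your own. Calibrate the lens, correct for tilt, clean the range log and photograph a measured float on separate ascents to several heights H. Fit the relative standard deviation to CV² = (s/H)² + (kpH/(fL))² + c², estimating height error s and constant scatter c. Here k is repeat-marking error in pixels, while pixel pitch p, focal length f and float length L are in metres. Work near √(Lfs/(kp)), within your tested range and ceiling, and recheck bias, scatter and landmark visibility another day.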